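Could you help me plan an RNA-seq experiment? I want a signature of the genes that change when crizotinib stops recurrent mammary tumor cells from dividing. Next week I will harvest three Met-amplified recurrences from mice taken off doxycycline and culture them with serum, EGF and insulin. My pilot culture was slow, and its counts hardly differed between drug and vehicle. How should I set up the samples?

Most people would raise the dose, but that invites an off-target signature. Your cells may already be stalled without hepatocyte growth factor (HGF), which amplified cells can need despite your supplements.

Include 250 ng/mL HGF from first plating, keeping a side culture without it. Before sequencing, test vehicle against 500 nM crizotinib for three days, both with and without HGF. Compare log2(final/starting count) within each medium, and sequence matched pairs where controls grow and the drug inhibits them. Reports from other labs conflict, so let this check choose your medium.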